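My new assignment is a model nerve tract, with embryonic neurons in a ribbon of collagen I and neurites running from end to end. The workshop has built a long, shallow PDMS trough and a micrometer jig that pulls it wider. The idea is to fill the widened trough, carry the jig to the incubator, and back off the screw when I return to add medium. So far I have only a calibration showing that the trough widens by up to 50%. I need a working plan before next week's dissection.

The geometry suits me, because fibrils will lie perpendicular to the stretch and therefore along the trough. The order of operations has to change, though. I must back off the screw at the bench, while the collagen is still partly liquid.

By feeding time the ribbon would be solid. Narrowing it then would buckle the fibrils and could kill most neurons within three days. Being freshly dissociated and round would not protect them, and a two-hour stain would probably look fine. Early in assembly, short fibrils can apparently swing into line and guide further growth, so equal screw travel gives alignment with living cells. The timer matters more than the micrometer.

Before the dissection, I will rehearse with labelled collagen and pick the shortest wait that gives good alignment after fibrils appear. That should be near five minutes. Waiting up to fifteen may also align them, but the latest safe time for neurons is unknown.

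The trough should be about 0.35 mm deep in 1 mm PDMS. To make collagen adhere, I will treat it for two hours with 2 mg/ml dopamine in 10 mM Tris, pH 8.5, and rinse and dry it. Next I will widen it by 30–40%, since more adds little, and pipette in ice-cold, neutralized 2.5 mg/ml collagen carrying 2–4 million cells/ml. After my rehearsed wait at room temperature, I will release fully. The ribbon then gets 30 minutes at 37 °C, followed by medium.

Delayed death has been described only qualitatively, for hippocampal neurons at 50% stretch, so this jig needs its own check. I will keep an unstretched trough and compare live/dead staining and metabolic activity on day 3.

For orientation, I will average cos(2θ) at several depths, with θ measured from the long axis for both fibrils and neurites. One is perfect and zero means no net alignment. Random fibrils call for a slightly longer wait, while a wrinkled ribbon calls for recasting with a shorter one.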